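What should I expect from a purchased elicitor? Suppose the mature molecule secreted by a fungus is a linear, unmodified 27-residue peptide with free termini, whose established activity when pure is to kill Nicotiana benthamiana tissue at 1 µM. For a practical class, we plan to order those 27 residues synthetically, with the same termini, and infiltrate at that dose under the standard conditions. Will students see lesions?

Replacing a natural elicitor with a short synthetic one can change the outcome, because a segment removed from a larger molecule may lose some of its activity. Some fungal elicitor fragments trigger reactive oxygen species as free peptides but kill only as carrier fusions at the same dose, possibly because the carrier stabilises them.

For that to affect you, there would have to be some surrounding protein to lose. Your 27 residues are the entire active molecule, with the same ends and no modifications missing. The leaf receives the same chemical from either source.

Expect lesions, then. Dissolve the peptide, dilute it to 1 µM, and have the students infiltrate it beside the usual solvent control and score it on the normal schedule.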